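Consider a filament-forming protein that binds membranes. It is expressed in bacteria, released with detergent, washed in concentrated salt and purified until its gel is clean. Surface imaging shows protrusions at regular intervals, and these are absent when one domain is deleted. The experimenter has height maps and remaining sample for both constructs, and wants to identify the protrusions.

A height map records protein together with anything bound to it. During lysis, membrane-binding sites meet bacterial lipid, which can apparently persist through salt washes and columns. A protrusion's volume is therefore:

V = V(domain) + V(cargo)

Both terms repeat with the filament, so periodicity cannot separate them. Deletion sets both to zero, so it cannot either.

The first term should be about 1.2 nm³ per kDa. Excess volume after tip correction, or fusion, hints at cargo, but composition requires an independent measurement.

Extract each construct and a blank with chloroform and methanol, and identify phospholipids and detergent by mass spectrometry. Washing the organic phase removes nucleotide, so its phosphorus, P, estimates phospholipid per complex, with cardiolipin counting twice:

r = (moles P in sample − moles P in blank) / (fractional spike recovery × moles of complex)

If lipid is detected, strip it with CHAPS, remove the detergent and reimage the intact complexes. Protrusions that vanish, then return with added lipid, strongly support cargo. Sensitive negative assays and fixed, domain-sized volumes favor protein.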